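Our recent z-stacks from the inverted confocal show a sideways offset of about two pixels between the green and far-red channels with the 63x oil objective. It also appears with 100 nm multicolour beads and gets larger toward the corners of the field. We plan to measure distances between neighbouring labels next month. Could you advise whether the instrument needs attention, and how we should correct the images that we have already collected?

This is most likely lateral chromatic aberration, since it grows toward the corners. It is usually correctable without repair, although a large or changing offset at the centre warrants an alignment check.

1. Clean the objective, then take bead z-stacks across the whole field, matching your samples' zoom, scan settings, coverslip and mountant.
2. Fit a 3D affine transform from far-red to green, for example in Chromagnon. A simple shift won't correct the corners.
3. Test it on a separate bead field. The residual error should be well below the distances you want to measure.
4. Apply it to copies of your existing stacks, provided the optics and settings are unchanged.

Next month, image beads each session and work near the centre. If you do request servicing, collect the calibration stacks first.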